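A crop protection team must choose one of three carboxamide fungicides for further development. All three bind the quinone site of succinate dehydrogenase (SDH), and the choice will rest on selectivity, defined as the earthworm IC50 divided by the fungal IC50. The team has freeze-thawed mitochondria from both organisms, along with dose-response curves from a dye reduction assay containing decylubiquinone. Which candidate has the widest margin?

Competition gives v = Vmax[Q]/(Km(1 + [I]/Ki) + [Q]), where Q is quinone. Halving the uninhibited rate requires IC50 = Ki(1 + [Q]/Km). Added quinone therefore inflates IC50, by an uncertain factor that need not cancel between species with different Km values.

Remeasure using only the membranes' own quinone. Match uninhibited SDH activities, which also influence IC50, and titrate succinate:cytochrome c reductase at 550 nm with cyanide present. Because this rate includes complex III, repeat with glycerol-3-phosphate, which bypasses SDH. Calculate SDH selectivity only where that control's IC50 is much higher.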